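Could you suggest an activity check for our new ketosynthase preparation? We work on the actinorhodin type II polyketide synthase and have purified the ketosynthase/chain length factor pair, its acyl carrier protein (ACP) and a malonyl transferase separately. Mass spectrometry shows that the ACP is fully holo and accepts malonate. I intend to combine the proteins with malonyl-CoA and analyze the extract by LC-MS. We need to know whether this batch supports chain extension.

A hasty report would call the batch active because the ACP loads, but only product formation demonstrates condensation. Your proposed assay measures that, so go ahead with the native ACP.

Carrier choice becomes a worry when an ACP has been cut out of an iterative type I synthase. It may then load normally yet give nothing with an active ketosynthase, which justifies testing *E. coli* holo-ACP beside it. Your system is type II. Its ACP is naturally a separate protein and has lost no tether, so you need no substitute.

Mix the three components with malonyl-CoA in your usual buffer and take samples at several times. Acidify them, extract with ethyl acetate, and look for SEK4 and SEK4b, the expected products of this minimal system. Compare retention times and masses with reference material. Include reactions lacking ketosynthase or malonyl-CoA, plus a previously active batch if you have one. Product that accumulates only in complete reactions shows that your preparation works.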